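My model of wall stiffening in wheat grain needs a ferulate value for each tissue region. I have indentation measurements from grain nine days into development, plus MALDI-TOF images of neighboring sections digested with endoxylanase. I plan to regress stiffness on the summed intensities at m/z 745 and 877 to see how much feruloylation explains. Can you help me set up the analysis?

Your predictor needs fixing first. At nine days, the walls are rich in acetyl esters, and much of that sum may be M+2 isotope signal from acetylated fragments two daltons lighter. The regression could credit ferulate with a pattern belonging to acetylation.

Image further sections after a combined digest of endoxylanase and a ferulate-sparing acetylxylan esterase. Avoid alkaline deacetylation, which cleaves both esters. Look for complete loss of 743 and 875 with retention of 745 and 877, then regress stiffness on each region's ratio of feruloylated to nonferuloylated signal.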